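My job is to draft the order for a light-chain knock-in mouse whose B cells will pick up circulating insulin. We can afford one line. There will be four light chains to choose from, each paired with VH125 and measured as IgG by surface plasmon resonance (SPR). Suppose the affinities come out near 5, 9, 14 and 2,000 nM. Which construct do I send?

Close SPR affinities need not keep their order once the antibodies become receptors. An anti-insulin clone that trails twofold can hang on to antigen about ten times longer on cultured B cells, so ordering the 5 nM construct outright could waste our one line.

I can drop the micromolar clone. The other three need expressing as membrane IgM beside a nonbinder, and I must compare them at equal receptor levels, gated with a Fab so that nothing is crosslinked.

For occupancy, I'll titrate singly biotinylated insulin on ice and divide background-subtracted signal by its plateau. For retention, I'll chase labeled insulin with excess unlabeled insulin, fit an exponential decay above background, and take 0.693/koff as the half-life.

That is my best bet, although its support in animals comes from different mouse models and doesn't prove it beats SPR. Our mouse will also be warm and make its own insulin, so I'll repeat at 37 °C with mouse insulin from 0.1 nM to 10 µM. I'll hold the order until then and send the construct that leads at subnanomolar levels.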